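Dear student,

A pass-or-fail rule modeled on ordinary examples makes its errors among the unusual ones, so what remains is a skewed sample. People who measure molecular motors by watching attached beads often keep only clear circular tracks. Many smudged tracks are real rotors too, and the clear ones can be disproportionately slow, making the motor seem sluggish.

People who time fishing trips often require a reported position inside a port to end each trip. Transmitters can go quiet near shore, so real landings vanish and two trips read as one. Landing receipts, which owe nothing to the transmitter, help recover them. Now to your proposal.

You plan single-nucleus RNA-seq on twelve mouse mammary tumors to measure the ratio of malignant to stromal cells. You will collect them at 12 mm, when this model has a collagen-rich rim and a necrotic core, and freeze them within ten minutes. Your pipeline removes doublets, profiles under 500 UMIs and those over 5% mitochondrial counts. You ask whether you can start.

Your mitochondrial limit picks out the clear circles, and nuclei from around the core may be the smudges. If that region is mostly cancer and the rim holds much of the stroma, your ratio will come out low.

In anaplastic thyroid carcinoma, death within the tumor can give mitochondria-rich profiles despite sound RNA, and cutting at 5% can cost most of a sample, including many malignant cells. I only suspect the same of your mice, so build in the test before starting.

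Aim for RNA integrity of at least 7 and save neighboring sections. Move the limit to about 50%, recording what 5% would have taken from each tumor. Subcluster the readmitted nuclei and look at lineage, proliferation and inferred copy number. Then get your landing receipts by staining the sections for cleaved caspase-3. If the tissue was dying and the clusters have clear identities, keep them and give the ratio both ways. If high fractions simply follow your poorer preparations, return to the strict cutoff.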